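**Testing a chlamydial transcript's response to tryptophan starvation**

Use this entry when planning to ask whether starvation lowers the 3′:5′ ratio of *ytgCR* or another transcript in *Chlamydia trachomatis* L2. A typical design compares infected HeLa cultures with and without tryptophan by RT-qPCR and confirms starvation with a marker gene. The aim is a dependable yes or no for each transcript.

1. Set up complete medium, tryptophan-free medium, and tryptophan-free medium containing 120 µM indolmycin. The third matters most, because withdrawal alone turns on starvation markers while missing the *ytgCR* response.
2. Treat one batch of cells from 8 to 28 hours after infection, so that host and timing cannot explain differences.
3. Assay *trpB* and *ytgCR* from the same RNA, since induction does not demonstrate polarity. Position the *ytgCR* amplicons before and after its run of three tryptophan codons.
4. Use *ctl0174* as the negative control, because this drug regimen also polarizes *ompA*.
5. Include *ytgD*:*ytgA* as a positive control for polarity, remembering that its mechanism differs and its threshold might too.

Is indolmycin certain to work? It does polarize *ytgCR* in L2 grown in HeLa or HEp-2 cells, but there is no such assurance for other serovars or hosts, where you should repeat this comparison.

When neither treatment lowers the *ytgCR* ratio, withhold all negatives and troubleshoot. When both do, medium suffices for that transcript. When only the drug does, make it routine.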